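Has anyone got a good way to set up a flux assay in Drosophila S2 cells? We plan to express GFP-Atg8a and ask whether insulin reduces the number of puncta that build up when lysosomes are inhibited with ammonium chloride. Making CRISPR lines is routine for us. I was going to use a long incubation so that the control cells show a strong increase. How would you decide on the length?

Make a line that cannot form autophagosomes, carrying the same reporter, and let it help set the time. A strong increase in normal cells doesn't show that the whole response requires autophagy. In GFP-Atg8 Dictyostelium, the two hours of 1 μM concanamycin B needed to clearly block flux also mildly changes puncta in the autophagy-null atg1 knockout.

Give both fly lines ammonium chloride or vehicle for several durations, with and without insulin, in independent repeats. Subtract vehicle counts. Look for measurable accumulation in normal cells before the null's change becomes appreciable beside the effect you care about.

*Follow-up: Is that certain to give a clean window?*

No. You can rely on the logic, since a response in a true null is not canonical flux. Finding a window is something to try, and your pilot is the test. The amoeba effect, and its compromise of 1.5 hours, aren't established for ammonium chloride in fly cells.

If your null barely moves, time the assay by the normal cells. If it responds at longer times, take the shorter exposure and compare relative flux.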